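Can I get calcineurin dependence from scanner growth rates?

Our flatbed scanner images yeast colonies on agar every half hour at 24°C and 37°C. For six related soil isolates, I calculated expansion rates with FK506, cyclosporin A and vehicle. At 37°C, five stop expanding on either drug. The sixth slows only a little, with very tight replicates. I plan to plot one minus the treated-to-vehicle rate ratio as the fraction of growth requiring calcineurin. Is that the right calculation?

An inhibitor reveals only the effect of the activity it actually removes. Your ratio therefore measures drug response, and for isolate six it probably sets a floor on dependence. The drugs work through different proteins, FKBP12 and cyclophilin A, but poor uptake, efflux or scarce partners could limit both. Neither tight replicates nor five sensitive relatives exclude this. I would expect a knockout to grow worse than your treated colonies.

Here is how to get a number worth plotting.

1. Build two independent catalytic subunit knockouts per isolate. Ideally, put the gene back at its original locus as a control, since an ectopic copy may not rescue everything.
2. Scan fivefold dilutions of knockouts and parents for 48 hours at both temperatures, using vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A.
3. On vehicle, calculate R = knockout rate / parent rate. Then 1 − R(37°C)/R(24°C) expresses the heat-specific requirement. Count spots too, because rates omit cells that never form colonies. Each lost spot is roughly another factor of five.
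4. Check whether the vehicle knockout does worse than the drugged parent, which suggests partial inhibition. Also check whether drugs slow the knockout, especially FK506. That suggests other targets, and if those effects dominate, your original ratio is no longer a floor.
5. Compare knockouts between isolates, as number six might still differ in its true requirement.
6. Scan the warm plates for 48 more hours at 24°C to tell paused cells from dead ones.
7. Grow triplicate shaken liquid cultures at each temperature for up to 96 hours. Your scanner sees only agar, where a knockout can retain an edge that disappears in broth. Do not call calcineurin dispensable without this check.

There is little direct evidence on how common or large these discrepancies are, so measure them in your isolates instead of rescaling the existing rates.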